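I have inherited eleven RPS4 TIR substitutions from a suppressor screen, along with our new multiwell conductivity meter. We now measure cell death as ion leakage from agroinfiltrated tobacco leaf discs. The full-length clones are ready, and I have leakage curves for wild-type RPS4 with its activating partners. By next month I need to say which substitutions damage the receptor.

My first thought was to run the existing clones and compare curves. But an overexpressed receptor pair can kill tissue even when its TIR domain is defective, and a finer readout need not expose that. Excess protein might compensate, or the complex might signal differently from the isolated domain. Either way, I also need to test the domain alone.

First, I will build each substitution into RPS4 residues 1–250 with a C-terminal GFP tag. The wild-type fragment kills Nicotiana tabacum cells by itself, so these go in without partner or effector. Every leaf gets the wild-type fragment and GFP alone as controls. I will follow leakage from washed discs and score intact patches at about three days.

Next, I will run each full-length clone with RRS1-SLH1, and separately with RRS1 plus AvrRps4. Wild-type RRS1 stays out of the first mixture because it suppresses autoactivity. Before tissue collapses, I will sample both formats for immunoblots, since missing protein also gives a flat curve.

A reproducible drop in death in either format, with normal accumulation, counts as impairment. Failure in both is strongest. If only the fragment fails, I will report a TIR signaling defect that the full-length assay does not detect. Only variants active in both are candidate passengers.

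Finally, I will check discordant variants and candidate passengers genetically. Our autoactive partner allele is recessive, so I can cross each line to a partner knockout and to a knockout of both genes. Stunted, defense-expressing progeny from the first cross and healthy progeny from the second would show that the RPS4 mutation causes suppression.

Support for this approach is thin, and the fragment might flag changes that plants tolerate. I will include a known neutral variant if I can find one.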